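On chilled meat lives a bacterium called Carnobacterium. Survey it with broad primers for the gene gyrB, and most of its reads come from a related gene, parE. Delete those as mistakes, and it dwindles in your results while species yielding mainly gyrB appear to flourish.

Now go to sea and collect microbes on a sterilising filter. You might assume that it catches everything, but roughly a tenth of the cells can pass through. They are the small and slender ones, so your census is short of precisely those types.

In both cases, somebody decides beforehand what the target looks like, and a distinctive part of it goes out with the waste. Hold that thought while we design an experiment.

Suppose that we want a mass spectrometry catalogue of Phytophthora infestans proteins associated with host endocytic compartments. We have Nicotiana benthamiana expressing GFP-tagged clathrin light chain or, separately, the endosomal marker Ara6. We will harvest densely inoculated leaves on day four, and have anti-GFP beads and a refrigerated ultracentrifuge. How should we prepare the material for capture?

You may reason that coated vesicles are tiny, so we should clear at 30,000 × g and collect at 100,000. But that first pellet is our parE, our filtrate. It holds whatever fails our definition, and losing it would leave real passengers off the list.

The analogies cannot tell us how much is there. Experience with these leaves, though limited, says that secreted effectors co-purify mostly from the slower pellet, probably because plant clathrin stays on as vesicles reach the larger endosomes.

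So homogenize without detergent, remove debris, and make the 30,000 × g pellet your main input. Spin its supernatant at 100,000 × g too. Whereas you would add the two genes' reads together, keep these pellets apart to learn which rewards further work. Both can show bait and effector before capture, so judge them by bead eluates from equal weights of leaf.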